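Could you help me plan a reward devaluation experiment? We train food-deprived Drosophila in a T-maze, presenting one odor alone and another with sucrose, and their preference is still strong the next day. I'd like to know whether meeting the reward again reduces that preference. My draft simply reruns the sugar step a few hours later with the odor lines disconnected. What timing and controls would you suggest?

Change the location first. Sucrose in the maze leaves the preference intact, so your draft could miss the entire effect. Offer it in vials resembling the starvation housing. These work even after training in vials, so a change of scenery is not the explanation.

1. Line 25 ml vials containing 3 ml of 1% agar with dried sucrose paper, or plain paper for controls. Leave them unscented, because a new odor accompanying the sugar preserves the memory.
2. Three hours after conditioning, transfer both groups in parallel for five minutes. Timing is forgiving, and two to ten minutes will do.
3. Keep them on sugar-free agar until testing at 6 or 27 hours.
4. Divide correct minus incorrect choices by all choices. Average two reciprocal sets per replicate, and collect ten or more replicates per condition.
5. Include satiety controls given ordinary food for five minutes, or sucrose three hours before training. Neither should lose performance.

Expect weaker approach after sucrose, but don't claim erasure. Support comes from a single laboratory and covers about a day, so verify the drop against your own handled controls.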